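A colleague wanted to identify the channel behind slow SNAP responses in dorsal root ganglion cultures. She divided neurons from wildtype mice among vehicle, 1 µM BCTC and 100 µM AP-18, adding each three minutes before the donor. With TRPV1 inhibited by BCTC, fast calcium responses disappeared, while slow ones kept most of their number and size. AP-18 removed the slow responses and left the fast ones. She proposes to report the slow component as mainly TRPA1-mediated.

Her reading is sound. Trouble with this kind of assignment arises when TRPV1 has been genetically deleted. Such neurons can lose almost all of their TRPA1-mediated SNAP response even though mustard oil still activates them, possibly because TRPA1 depends on ongoing support from TRPV1. That effect has limited evidence behind it, results differ among labs, and lidocaine and hemin responses largely persist. Anyone using knockouts should check it with a pilot of their own agonist.

All her neurons came from wildtype mice, however, and had working TRPV1 until three minutes before the stimulus. There was no prolonged absence during which the partner channel could decline. The loss of fast responses shows that BCTC was effective, and the selective loss of slow responses under AP-18 identifies their source. She also measured size, so the counts are not concealing a large deficit.

She should go ahead and summarize responder percentages and amplitudes for each animal, compare each antagonist with vehicle, and assign the fast component to TRPV1 and the slow one mainly to TRPA1. No rescue experiment is needed.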